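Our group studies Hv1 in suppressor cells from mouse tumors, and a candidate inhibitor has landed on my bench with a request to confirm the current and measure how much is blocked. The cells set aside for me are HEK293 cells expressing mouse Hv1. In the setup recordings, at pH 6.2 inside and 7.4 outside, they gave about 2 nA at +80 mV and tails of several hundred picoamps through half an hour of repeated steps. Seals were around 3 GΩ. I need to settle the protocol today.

The first thing to decide is whether I can trust tails. In monocytic cells freshly sorted from tumors, the whole current is often under 100 pA, leak pulls apparent reversal toward zero, and long steps seem poorly tolerated. Those cells call for leak-corrected ramps, with identity resting on pH dependence and a reference blocker.

Mine give nanoamps and keep going for half an hour. A 3 GΩ seal passes only about 23 pA at −70 mV, which is small beside these tails. Ordinary steps and tails are the right choice, and they will show gating more clearly than ramps would.

1. I'll keep the strongly buffered solutions with impermeant ions, correct the junction potential and compensate series resistance.
2. From −80 mV, I'll apply two-second steps from −60 to +80 mV in 20 mV increments, allowing enough rest for internal pH to recover. I'll subtract leak estimated below threshold.
3. I'll activate the channels with a fixed, moderate prepulse, return to a series of voltages and find where the tail changes sign. The Nernst prediction is about −59 × (7.4 − 6.2), or −71 mV.
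4. I'll repeat this at bath pH 6.8 and 6.2, expecting values near −35 and 0 mV and a rising activation threshold. If reversal drifts with prepulse size, I'll reduce the prepulse, since large currents deplete internal protons.
5. Back at pH 7.4, I'll repeat one test step until the baseline is steady, apply the candidate, and report plateau I(drug)/I(baseline) against time-matched vehicle.
6. With the drug present, I'll repeat the family and the reversal measurement. These will help distinguish block from slowed activation, shifted gating or changed internal pH.
7. I'll finish with 200 µM ClGBI, because it washes out slowly, and check that untransfected cells lack a comparable current.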